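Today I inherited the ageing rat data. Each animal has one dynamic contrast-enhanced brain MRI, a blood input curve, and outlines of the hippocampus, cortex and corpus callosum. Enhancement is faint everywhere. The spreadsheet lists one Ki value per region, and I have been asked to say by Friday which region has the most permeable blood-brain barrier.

These numbers arise as gadolinium seeps through whatever vessel wall a region contains. Ki, the Patlak slope, is therefore roughly permeability times surface area. Cortex has far more capillaries than corpus callosum, so it could top my ranking with an equally tight barrier.

I need the intercepts too, since they estimate plasma volume, vp. I will refit the regional curves, compare vp between regions, and plot Ki against it. If the regions barely overlap, or their trends bend or diverge, I should distrust a simple adjustment.

Next I will run `mmrm(Ki ~ region + vp + us(region | rat), data = d)` and the same model omitting vp. Friday's table gets regional vp, its coefficient, and both sets of contrasts with confidence intervals. The unadjusted set describes leakage per volume of tissue.

What if a difference disappears? I still cannot call the barriers equal, because vp is noisy and is not surface. Sparse, wide vessels hold more plasma per unit wall, so adjusting could conceal leakier ones. Permeability itself needs a separate surface estimate.

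Even in human lesions and their rims, labs disagree about which way vp shifts. I must check the pattern in these rats.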